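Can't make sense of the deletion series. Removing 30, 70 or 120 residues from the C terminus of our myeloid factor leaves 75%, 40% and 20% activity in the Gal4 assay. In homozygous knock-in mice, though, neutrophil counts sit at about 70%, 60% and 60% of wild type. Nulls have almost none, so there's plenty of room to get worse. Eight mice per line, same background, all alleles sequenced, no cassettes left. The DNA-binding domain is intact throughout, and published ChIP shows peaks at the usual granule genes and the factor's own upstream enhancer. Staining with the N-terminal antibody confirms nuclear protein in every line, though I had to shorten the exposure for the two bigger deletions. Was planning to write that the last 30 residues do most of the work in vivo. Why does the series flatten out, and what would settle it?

My best bet is that the larger deletions make more protein, which offsets their weaker activity. Homozygotes can then understate the defect even when their phenotype is obvious. Your shorter exposures point that way, so hold off on crediting the last 30 residues.

1. The protein may be more stable because you removed a degron. Expect more protein with unchanged mRNA and slower decay in a cycloheximide chase.
2. The gene may be transcribed more, since the factor binds its own enhancer and could normally limit its own expression. Expect more intronic pre-mRNA.
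3. Neutrophil counts may be buffered by G-CSF and survival. Look for raised serum G-CSF, expanded progenitors and granule transcripts that keep falling across the series.
4. Gal4 may exaggerate the defects because native partners supply some activation. If abundance is equal, test the untethered proteins on a granule promoter.

Start with a quantitative western and RT-qPCR on stage-matched sorted progenitors from three or four mice per line, since extra immature cells could also brighten staining. Use a lysate dilution series and total protein normalisation, and blot the Gal4 fusions too.

To settle it, cross each allele to the null now, with wild type over null as the control. If abundance is compensating, the larger deletions should drop disproportionately. Measure protein again, and rank the deletions using whichever genotype is nearest wild-type levels, usually deletion over null when homozygotes make about twice as much or more. Feedback could keep protein high even with one copy. If it does, rescue null progenitors with each construct at matched expression.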